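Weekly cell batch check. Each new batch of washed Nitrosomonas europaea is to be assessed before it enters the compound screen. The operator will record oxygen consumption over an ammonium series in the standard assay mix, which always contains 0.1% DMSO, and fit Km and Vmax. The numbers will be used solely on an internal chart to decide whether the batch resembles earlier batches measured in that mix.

1. Keep the assay mix identical from batch to batch, including its DMSO. The chart compares like with like, so the usual solvent-containing curve is the right measurement.

2. Hold pH and temperature at their usual settings, and extend the series to saturation. This keeps the runs comparable and defines both parameters.

3. Chart Km and Vmax separately, because their ratio can stay steady while both move.

4. Label the entries as measured in DMSO. At this dose, the solvent lowers both apparent values by around a third in these cells without spoiling the fit. That becomes an error when someone quotes them as uninhibited kinetics. Findings vary among laboratories, so anyone wanting that use must first compare each parameter in full curves with and without solvent.

5. Apply no correction and add no solvent-free series for this check. These numbers serve only to compare batches under one fixed condition, whatever the solvent does here. Release the batch if it meets the chart's usual acceptance limits.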